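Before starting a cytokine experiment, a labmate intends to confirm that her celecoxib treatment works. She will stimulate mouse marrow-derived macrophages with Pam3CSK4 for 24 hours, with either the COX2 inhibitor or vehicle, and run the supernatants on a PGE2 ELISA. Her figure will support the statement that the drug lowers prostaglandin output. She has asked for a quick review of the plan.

The plan is sound. These supernatants do call for care when a claim rests on the actual PGE2 concentration, since one commercial ELISA reports notably more in them than liquid chromatography with tandem mass spectrometry does. Reports from different labs conflict, so such a claim would require her own split-sample comparison with a known PGE2 spike.

Her claim, however, is that inhibiting cyclooxygenase lowers output. Celecoxib acts upstream of PGE2 and the related prostaglandins, so they fall together. Even if the antibody should turn out to detect several of them, a drop still means less prostaglandin. A calibration difference would not turn that drop into a rise either.

She should match cell numbers and solvent across wells, include unstimulated controls, and confirm that the treated cells remain viable. All groups belong on the same plate, diluted to suit the standard curve, with the figure's axis labelled immunoreactive prostaglandin. She can run the ELISA as planned and, on seeing a clear fall, move on to the cytokine experiment.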